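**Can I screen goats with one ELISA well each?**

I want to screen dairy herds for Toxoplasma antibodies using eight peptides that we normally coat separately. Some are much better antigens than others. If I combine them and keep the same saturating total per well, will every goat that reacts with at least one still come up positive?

People usually combine everything and expect the same coverage, but mixtures tend to read below a serum's best peptide, so some positive goats may test negative. Reduced two-armed antibody binding or plain dilution of each peptide might be responsible.

Mix only your strongest antigens. Success varies from lab to lab, so test the same sera, including weak positives, on mixed and separate wells. Give the mixture its own cutoff from negative goats, at equal specificity, and count the misses. Stay with separate wells until it catches the goats you need.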